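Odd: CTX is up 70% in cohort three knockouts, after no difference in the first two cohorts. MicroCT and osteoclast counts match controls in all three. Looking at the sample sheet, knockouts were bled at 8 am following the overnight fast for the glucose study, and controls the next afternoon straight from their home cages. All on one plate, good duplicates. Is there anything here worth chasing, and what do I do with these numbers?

There is almost certainly nothing to chase. CTX rises with fasting and varies with time of day, so fasted morning knockouts against fed afternoon controls could easily give a 70% difference. Two negative cohorts and normal microCT and osteoclast counts support that reading. Good duplicates only show that the assay was precise.

Keep the values on record, but exclude this CTX comparison from the genotype analysis and state why. You can't adjust it statistically, because genotype and collection conditions are completely confounded. Cohort three's microCT and histology remain usable, but other measurements on those sera carry the same problem.

If the mice are still available and you need the number, let them recover for a week or two, then bleed both groups in one session after the same six-hour fast, alternating genotypes. Otherwise, report CTX from the first two cohorts, after checking that their bleeds were matched.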